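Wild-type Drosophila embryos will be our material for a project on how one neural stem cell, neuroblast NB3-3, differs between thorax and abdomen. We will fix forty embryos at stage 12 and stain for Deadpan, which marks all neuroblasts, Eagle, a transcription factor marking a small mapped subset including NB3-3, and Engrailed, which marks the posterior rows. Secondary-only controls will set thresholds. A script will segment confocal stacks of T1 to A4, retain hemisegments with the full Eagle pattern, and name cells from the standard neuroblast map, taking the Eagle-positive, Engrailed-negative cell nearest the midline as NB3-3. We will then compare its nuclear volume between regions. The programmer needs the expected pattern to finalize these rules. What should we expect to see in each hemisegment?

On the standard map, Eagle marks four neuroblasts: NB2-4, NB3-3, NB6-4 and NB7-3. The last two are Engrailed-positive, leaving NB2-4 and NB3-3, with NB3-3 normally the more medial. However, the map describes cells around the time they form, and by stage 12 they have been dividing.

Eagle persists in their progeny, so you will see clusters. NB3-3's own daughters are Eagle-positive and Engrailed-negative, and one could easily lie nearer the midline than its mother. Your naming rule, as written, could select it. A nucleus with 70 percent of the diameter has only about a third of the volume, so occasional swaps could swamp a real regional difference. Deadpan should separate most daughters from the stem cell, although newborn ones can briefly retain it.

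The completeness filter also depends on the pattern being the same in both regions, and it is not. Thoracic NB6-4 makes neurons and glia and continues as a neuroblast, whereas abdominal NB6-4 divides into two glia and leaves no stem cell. That difference concerns a posterior cell, but your measurement depends on the anterior ones. Does the Engrailed-negative group also vary by region? An additional neuroblast there would pass the Deadpan test, and neither its size nor your controls would expose a wrong name.

No argument from your protocol could settle this. It has been found experimentally that thoracic hemisegments contain an extra Eagle-positive neuroblast, tentatively named NB3-4, in NB3-3's expected position. NB3-3 lies immediately lateral to it. Your script would thus compare different cells across regions. Msh separates them, because the extra cell and NB2-4 express it and NB3-3 does not.

Tell your programmer to expect five Eagle-positive neuroblasts per thoracic hemisegment and four per abdominal one, including the NB6-4 glioblast. Add an Msh stain, and select the Msh-negative cell among those positive for Deadpan and Eagle but negative for Engrailed. I am fairly confident of this pattern, but it has little independent confirmation, so check in a small pilot how reliably each cell appears before rejecting hemisegments as incomplete.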